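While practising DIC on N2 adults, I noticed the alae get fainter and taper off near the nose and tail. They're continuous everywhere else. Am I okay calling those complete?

Yes, call those complete. Adult alae normally fade and taper towards the nose and tail, so ridges that run continuously along the rest of the body are just what N2 should show.

When you move on to mutants, incomplete means a stretch of smooth cuticle where N2 would have ridges. If you think you see a gap, focus up and down through it first, since a slightly rolled worm can carry the alae out of the focal plane. Save a few pictures of these N2 ends as your reference for normal tapering.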